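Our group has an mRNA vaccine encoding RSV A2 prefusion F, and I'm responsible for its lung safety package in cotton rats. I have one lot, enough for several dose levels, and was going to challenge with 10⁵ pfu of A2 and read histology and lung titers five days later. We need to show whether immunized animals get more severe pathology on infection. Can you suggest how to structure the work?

Start with a small pilot asking whether any seropositive animals retain culturable lung virus, since those are thought to say most about enhanced disease. With an A2-based Ad26 vaccine, A2 challenge leaves almost none, and tenfold more virus tends just to add background alveolitis. Borderline vaccination followed by RSV B Wash 18537 solves that for Ad26. Whether it carries over to mRNA needs testing, and particle doses won't convert to micrograms.

1. Titrate your lot to a dose at which most, but not all, animals seroconvert.
2. Measure antibodies, then randomize to 10⁵ pfu of A2 or B Wash intranasally, with mock-vaccinated controls for each.
3. On day 5, count animals with both antibodies and lung plaques.

In the main study, include higher doses, score protected lungs too, and add previously infected and formalin-inactivated RSV controls.

Stay with A2 if it commonly breaks through. If B Wash alone does, switch, and divide your target number of seropositive infected animals by the pilot fraction to set enrollment.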